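In human U2OS and RPE-1 cells whose ribosomal DNA is cut by transfecting I-PpoI nuclease mRNA, resection is largely confined to the S and G2 cell cycle stages for the first 2 hours, but starts appearing in G1 by about 4 hours, especially in RPE-1. Resection is the trimming of broken DNA ends into single strands, seen as foci of the protein RPA. A single late fixation, such as at 6 hours, misses this early restriction and may weaken or hide the difference between stages.

One possible explanation is that continued cutting creates persistent breaks that even G1 cells eventually resect. Alternatively, G1 cells may simply resect more slowly. Sampling early is a workable approach either way.

To check your system, fix coverslips from one transfection at 2 hours and at your usual late time. Stain for RPA2, the damage marker γH2AX, and Cyclin A, which marks S/G2 cells. Score both γH2AX and RPA in and around the nucleoli, where ribosomal DNA sits. Compare RPA foci per damaged cell between Cyclin A-positive and Cyclin A-negative cells. Use a catalytically inactive nuclease control to define each group's background.

1. If either group lacks damage, or neither shows RPA, improve delivery or sample slightly later.
2. If the gap between groups narrows late, use the early sample and report late G1 signal separately.
3. If the gap holds, the late sample is adequate for your system.
4. If both groups are equally positive at 2 hours, try 1 hour before concluding that stage makes no difference.

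Confirm that the signal reflects resection. After I-PpoI cutting, depleting the resection factor CtIP strongly reduces RPA foci, and inhibiting the nuclease MRE11 with Mirin strongly reduces foci of RPA2 phosphorylated at Ser4/Ser8. Whether late G1 foci respond likewise isn't established, so test them too.

Whether this timing holds for other cell lines, loci, delivery methods, nucleases such as Cas9 or AsiSI, or irradiation isn't established. In those cases, run the same check at the relevant damage sites. First try 0, 1, 2, 4 and 6 hours to find the earliest time when both groups are damaged and RPA exceeds background in either.

A single late sample is right when you only need to know the state at that time. To learn whether resection depends on cell cycle stage, include an early sample. Use 2 hours for I-PpoI mRNA in these two lines, and your earliest informative time elsewhere.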